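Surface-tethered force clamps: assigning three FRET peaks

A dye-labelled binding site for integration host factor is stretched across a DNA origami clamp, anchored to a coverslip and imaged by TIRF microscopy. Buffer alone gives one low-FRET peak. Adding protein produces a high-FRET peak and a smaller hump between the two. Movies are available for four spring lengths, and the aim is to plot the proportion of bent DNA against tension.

**Check first.** Tether the same labelled duplex without origami and image it with and without protein, matching buffer, concentrations and molecule selection. Some intermediate signal arises only when protein and origami are together, so a clean buffer-only movie cannot establish partial bending. Also image a clamp with its spring cut.

**If the hump needs the origami.** Treat it as background if it persists across tensions, including zero, and across sequences and proteins. Locate the outer peaks using the duplex. Fit normalised protein-containing histograms with those two Gaussians and a third whose area is fixed, taking the value from well-resolved histograms. A floating area can absorb real signal, while omitting the component distorts its neighbours. Protein-free data need one Gaussian.

Calculate f = A_bent/(A_bent + A_unbent). Inspect residuals, vary the fixed area to test your conclusions, and report the component with its controls. Its cause is unknown, so establish its size on your own setup.

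**If the duplex shows it too, or it follows tension or added factors.** Leave its area free and investigate dye effects, a true intermediate or exchange within a camera frame.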